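Does the widest halo mark the strongest bacterial surfactant? On oil-misted agar, a colony's halo reflects both activity and distance travelled. A strain with a narrow halo can yield the most active extract, probably because its poorly soluble molecules stay close to home. One measurement is answering to two properties.

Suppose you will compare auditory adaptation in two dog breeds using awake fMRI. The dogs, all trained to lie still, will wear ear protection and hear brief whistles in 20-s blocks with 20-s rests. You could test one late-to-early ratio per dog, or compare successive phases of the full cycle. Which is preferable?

The ratio compresses many overlapping responses into one number. Their shape then counts alongside their strength, and a group can rank first on shape alone.

| Role | Bacteria | Dogs |
|---|---|---|
| Score | Halo width | Late-to-early ratio |
| Intended property | Activity | Resistance to adaptation |
| Also raises the score | Mobility | Shallow undershoot |

In people, each stimulus leaves an undershoot that accumulates and pulls down the plateau. If dogs behave likewise, which needs checking, a breed with shallower undershoots would be wrongly described as adapting less.

Choose the separate phases, and include the dip after the block. Begin with 4–6 s for onset, 12–20 s for the plateau and 26–30 s for the offset, adjusting to the curve averaged over all dogs. Compare breeds on each. Before interpreting a plateau difference as adaptation, confirm that it remains among dogs with comparable onsets and offsets.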